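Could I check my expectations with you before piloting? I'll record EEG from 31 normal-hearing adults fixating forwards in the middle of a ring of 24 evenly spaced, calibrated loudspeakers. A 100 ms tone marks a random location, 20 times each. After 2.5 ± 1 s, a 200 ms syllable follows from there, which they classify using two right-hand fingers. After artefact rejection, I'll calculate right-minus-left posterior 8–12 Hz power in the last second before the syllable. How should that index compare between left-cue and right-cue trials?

I start from the way spatial attention shifts posterior alpha: power tends to be higher over the hemisphere on the attended side and lower opposite it, for sounds as well as visual targets. If this experiment gave a misleading answer despite calibrated speakers and clean recordings, where would I look?

I'd first suspect that some positions are harder than others, since calibration doesn't equalise perception. Rear locations and front-back confusions could change effort, and there may be a small right-ear advantage for syllables. But the ring is symmetrical, so the left and right sets contain matching positions, and effort mostly changes alpha in both hemispheres. To reverse the result, it would need a strongly lateralised effect that also switched with cue side, which seems unlikely. Right-hand preparation does lateralise sensorimotor rhythms, but the hand is always the same and the correct finger is unknown until the syllable arrives. That should mainly add a common offset.

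Next I'd wonder whether I was measuring the response to the tone itself. Even at the shortest delay, the window opens about half a second after the cue, and typically about 1.5 seconds after, so little evoked activity should remain. Finally, small gaze shifts towards the cue could survive artefact rejection. They are worth checking in the horizontal eye channel, but they generally accompany attention and would be unlikely to reverse the pattern.

I therefore expect the right-minus-left index to be more positive on right-cue trials than on left-cue trials. The values need not straddle zero, because of fixed hemispheric asymmetries, so the within-person difference is what matters. With speakers directly ahead and behind excluded, there would be 220 trials per side before rejection. The effect should be modest but visible across the group, probably clearest for lateral positions and weak near the midline.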